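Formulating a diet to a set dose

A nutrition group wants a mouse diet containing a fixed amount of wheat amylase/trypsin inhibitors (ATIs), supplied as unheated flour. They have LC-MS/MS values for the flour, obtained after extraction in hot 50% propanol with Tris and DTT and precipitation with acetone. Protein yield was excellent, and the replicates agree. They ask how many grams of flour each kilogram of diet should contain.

The flour required equals the target dose divided by the flour's ATI content, so an underestimate of content leads to overdosing. These values are probably low, and the flour should be measured again after mild ammonium bicarbonate extraction.

Hot reducing propanol dissolves gluten, which dominates protein yield. ATIs are salt-soluble and contribute only a few percent, so their loss barely registers. The propanol and acetone route tends to miss part of the dimeric inhibitors 0.19 and 0.53 and the amylase/subtilisin inhibitor WASI, with no compensating gain in CM2, CM16 or CM17. Labelled peptides correct ion suppression but cannot restore lost protein. No general correction factor is established, because the shortfall depends on ATI composition.

1. Extract 50 mg flour twice, for 30 minutes each at room temperature, with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8.
2. Combine the supernatants and dry them under vacuum.
3. Redissolve in equal volumes of Tris buffer (pH 8.5) and 1-propanol. Add labelled peptides, reduce, alkylate, dry and digest overnight with trypsin.
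4. Verify peptide specificity by hand, since wheat databases are redundant. With absolute calibration, obtain 0.19 by subtracting moles of a 0.53-specific peptide from moles of shared peptides.
5. Calculate each ATI in mg/g as nanomoles in the whole extract × molecular mass in kDa ÷ milligrams of flour, and sum the results.
6. Divide the target, in mg ATI per kg diet, by that sum to obtain grams of flour per kilogram.

Laboratories do not all find the same ranking of extractions. Before mixing the diet, prepare this flour both ways in replicate and compare each inhibitor. Assay the acetone supernatant and re-extract the residues to locate losses. Report the dose as extractable ATI, since even bicarbonate may leave some behind.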